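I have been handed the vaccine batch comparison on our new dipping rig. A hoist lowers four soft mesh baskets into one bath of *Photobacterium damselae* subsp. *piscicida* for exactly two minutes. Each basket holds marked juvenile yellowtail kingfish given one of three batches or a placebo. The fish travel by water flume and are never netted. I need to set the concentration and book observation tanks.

Deaths after a dip arise only where bacteria get inside, and this rig leaves skin intact. I should expect sparse, irregular mortality even at 10⁷ CFU/mL, so titration alone probably won't help. I'll seek approval for one 1–2 mm tail cut per anesthetized fish, just before immersion, to make mortality track dose. Since the evidence is slim, I'll pilot cut and uncut fish at 10⁴–10⁷ CFU/mL, aiming for 60–80% mortality. Uninjured tankmates rarely become infected, so all four groups can share each tank, with cut, sterile-dipped fish housed alongside and separately to check for spread.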